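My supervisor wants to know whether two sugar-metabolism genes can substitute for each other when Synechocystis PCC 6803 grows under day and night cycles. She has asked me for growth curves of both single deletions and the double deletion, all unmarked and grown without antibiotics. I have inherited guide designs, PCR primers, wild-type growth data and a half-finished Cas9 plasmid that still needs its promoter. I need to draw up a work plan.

The curves will mean little unless the deletions are complete. With roughly twenty chromosomes per cell, leftover wild-type copies could hide a defect and make me wrongly conclude that the genes are dispensable. That missing promoter is therefore my key decision.

Choosing something feeble would protect transformants from leaky Cas9, but could leave too little for editing. PconII designs tend to edit badly, and riboswitch C manages to be both weak and leaky. I want high output with a tight off state, so I'll build Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, in that order, without LacI or IPTG. The evidence is narrow, so I'll copy the promoter and leader together and test both targets.

Each plasmid gets its guide and a donor with arms near 350 bp. Each also gets PnrsB driving LVA-tagged MazF, since an RSF1010 vector won't reliably leave by itself. The tag limits toxicity before I add nickel.

I'll select without inducer, next to a control with no Cas9 expression. Then I'll suspend three fresh colonies separately at OD730 0.2 and spread fivefold dilutions on plates with and without 0.25 mM theophylline. I should get many transformants, most cells dying on induction, and edits among the survivors. Few transformants would point to leak, and slight killing to poor cutting or escape. I'd try another guide first, ranking alternatives by surviving fraction times edited fraction.

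After 10–14 days, I'll test green, unbleached colonies by PCR for absence of the wild-type allele, restreaking mixed ones on theophylline. Then I'll cure on nickel and verify plasmid loss, allowing for about half the colonies to retain it.

Simultaneous double edits are unpredictable, so I'll make the second deletion in a cured single mutant. Only when independent clones are fully segregated and plasmid-free will I start the growth curves.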